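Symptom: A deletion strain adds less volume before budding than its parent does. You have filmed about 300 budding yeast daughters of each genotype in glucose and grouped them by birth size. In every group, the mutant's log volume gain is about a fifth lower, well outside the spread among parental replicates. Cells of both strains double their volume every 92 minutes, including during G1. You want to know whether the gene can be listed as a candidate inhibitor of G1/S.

Yes, list it as a candidate. Low volume gain misleads when a mutant grows more slowly, because daughters of equal birth size then wait about the usual time and add less. Your strains enlarge at the same rate, so that explanation does not apply. Log gain equals specific growth rate multiplied by G1 duration, which means that a fifth less gain reflects a G1 about a fifth shorter. Keep the size-matched volume comparison, report the difference alongside the parental spread, and confirm it in an independently made deletion as usual.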